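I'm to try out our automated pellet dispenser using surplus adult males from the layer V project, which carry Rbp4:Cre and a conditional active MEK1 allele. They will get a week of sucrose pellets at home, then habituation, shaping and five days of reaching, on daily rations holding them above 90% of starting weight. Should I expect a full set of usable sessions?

Refusal of unfamiliar food would be the usual worry, but the week of pellets deals with that.

Less obviously, I'm calling these cortical mutants on the strength of one marker, and unrelated cell types often share markers. In pieces of retina cultured after a loss of blood supply, some migrating glia make the "neuronal" protein βIII-tubulin and get measured as regrowing axons. My equivalent is the liver, where Rbp4:Cre also recombines. Assuming otherwise healthy mice would make my forecast too optimistic.

These mutants have enlarged livers, and on that ration some could sicken or die. Neither the frequency nor the exact cause is established, and the scale may miss wasting. I'll drop the rationing and pull chow two hours before one daily 5-minute session, going up to four only if healthy mice reach too little. I'll check body condition every day, and at any sign of illness I'll end the fasting and contact our veterinarian.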